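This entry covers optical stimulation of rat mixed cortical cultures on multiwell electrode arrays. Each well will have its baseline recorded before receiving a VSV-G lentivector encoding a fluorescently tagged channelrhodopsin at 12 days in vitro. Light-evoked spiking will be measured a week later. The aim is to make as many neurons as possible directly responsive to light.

1. Include freshly dissolved Type I-S bovine testicular hyaluronidase with the vector. Vector alone misses many neurons this old, and the enzyme increases the share transduced.
2. Begin with sister wells at 0, 10 and 30 U/mL, holding vector constant to isolate the enzyme's contribution. Neither dose detectably increases death by itself, but higher ones can, and 300 U/mL destroys most of a culture.
3. Allow at least two days before changing medium. That exposure works, although less might suffice.
4. Assess death on day 3 after treatment, then neuron survival and the fluorescent fraction on day 7. Use parallel coverslips if electrodes obscure the cells.
5. Compare spontaneous firing on day 7 too, since normal electrical behaviour after treatment cannot be taken for granted.

Why does the enzyme help? Most likely, maturing neurons surround themselves with hyaluronan-rich matrix that keeps particles off their membranes, and digestion restores access.

Choose the lowest dose giving worthwhile extra coverage with survival and spontaneous firing unchanged. If none qualifies, run the arrays without enzyme.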